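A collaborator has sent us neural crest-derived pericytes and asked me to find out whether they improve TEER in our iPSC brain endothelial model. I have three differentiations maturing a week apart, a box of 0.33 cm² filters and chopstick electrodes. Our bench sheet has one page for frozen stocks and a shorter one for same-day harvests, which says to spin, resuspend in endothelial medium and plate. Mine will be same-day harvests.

The short page leaves out Y-27632, and I need it. Unfrozen cells also suffer during replating, sometimes ending up at half their attainable TEER while looking perfectly confluent. Pericytes can make up that deficit, and I'd wrongly credit them with inducing a barrier.

After 15–20 minutes in Accutase, I'll divide each pooled harvest and plate it on collagen IV/fibronectin with either **10 µM Y-27632** or vehicle. At 24 hours both compartments get endothelial medium without the drug. Then half of each set goes above pericytes, at one pericyte to five endothelial cells. I'll follow duplicate filters daily for seven days in all three batches, multiplying blank-subtracted ohms by 0.33, and report both absolute peaks and curves relative to the monoculture peak.

The inhibitor-treated pair answers our collaborator's question. An improvement over a strong, stable control there counts as enhancement. An improvement confined to vehicle filters, stopping near that control, is recovery from plating. What little is known comes from mesodermal pericytes, so I won't presume how these will behave.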